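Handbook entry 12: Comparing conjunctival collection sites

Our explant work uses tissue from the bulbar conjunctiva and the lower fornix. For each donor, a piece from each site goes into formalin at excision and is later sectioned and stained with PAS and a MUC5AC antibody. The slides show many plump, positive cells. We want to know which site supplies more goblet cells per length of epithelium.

The natural first move is to count the stained cells, and here that is correct. Staining misleads when it is taken as proof of continuing production after days in culture, where mucin can outlast its transcript. These pieces were fixed at excision, so they show the goblet cells present in the donor's tissue. No RNA or protein time course is needed.

1. Code the slides, so that expectations about either site cannot influence scoring.

2. Check the positive control and the section without primary antibody, because failed staining or background would distort the counts.

3. Choose intact epithelium cut perpendicular to its surface, since oblique cuts change the apparent density. Use well-spaced sections to avoid counting a cell twice.

4. Count PAS-positive goblet cells in several systematically spaced fields, because they cluster. Confirm their identity on the MUC5AC slides, as PAS also stains glycogen.

5. Divide each count by the basement membrane length in millimetres, so that larger pieces gain no advantage.

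6. Compare sites within each donor, because people differ in overall density, and report the paired differences.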